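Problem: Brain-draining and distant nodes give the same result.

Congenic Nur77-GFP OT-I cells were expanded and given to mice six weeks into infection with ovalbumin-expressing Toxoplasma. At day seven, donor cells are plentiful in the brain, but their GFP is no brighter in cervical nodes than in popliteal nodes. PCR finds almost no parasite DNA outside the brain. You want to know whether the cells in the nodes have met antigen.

Likely cause: This comparison cannot rule out recognition. In expanded cells, day-seven GFP may fail to distinguish infection with antigen from infection without it. The popliteal node is also an unsafe negative, since antigen may linger from acute infection despite low parasite DNA, and stimulated cells recirculate.

Remedy: Repeat with proliferation as the primary measurement and time-matched, parental-strain recipients as the negative control. Load CellTrace Violet between expansion and transfer. After seven days, select donors by congenic marker and score the percentage that are as dim as unlabelled host CD8 cells. Within each node type, take the ovalbumin mean minus the parental mean. A consistent excess, analysed with experiment as a block, demonstrates antigen dependence. Expect a clear response to be several times background, possibly in every node. Believe GFP only if it separates the two infections.

If the result remains unclear: Heavy dilution in parental recipients suggests bystander or culture-driven division, so try resting cells before labelling. To locate recognition, block node egress after the donors have homed.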